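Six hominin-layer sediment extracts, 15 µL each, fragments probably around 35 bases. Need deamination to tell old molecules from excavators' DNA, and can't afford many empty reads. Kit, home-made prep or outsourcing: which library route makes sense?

I'd outsource to a specialist ancient DNA lab that routinely runs ssDNA2.0 on sediments. It recovers 35-base fragments well, and six precious extracts don't justify establishing a method. Ask for the following:

- Omit UDG treatment, so that C-to-T damage survives at both ends. If they propose another protocol, check for UDG in its dimer cleanup too, as that can erase the 3′ signal even after the strand has been copied.
- Start with about 5 µL per extract, with a spike-in to detect inhibition, and keep the rest.
- Include blanks, unique dual indexes and qPCR counts of library molecules.
- Screen two to five million reads each, gel-purifying amplified libraries if dimers are high. Stringent bead selection would lose your short inserts.
- Budget for hominin mitochondrial capture, because even a dimer-free library will be mostly microbial. A negative shotgun screen shouldn't rule out capture.

Assess damage on the hominin reads specifically, after separating out other mammals, since ancient faunal DNA says nothing about human contamination. Then base conclusions on fragments with C-to-T in the first or last three positions.

A kit such as SRSLY, with its short-fragment cleanup, is the fallback if you have a clean room but no partner lab. Rehearse on expendable sediment extract, and avoid tailing kits, which obscure 3′ damage. A home-made Santa Cruz Reaction pays off only if many more samples are coming.

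Before shipping, send the lab your extraction protocol, as standard silica methods can lose much of the 35-base fraction.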